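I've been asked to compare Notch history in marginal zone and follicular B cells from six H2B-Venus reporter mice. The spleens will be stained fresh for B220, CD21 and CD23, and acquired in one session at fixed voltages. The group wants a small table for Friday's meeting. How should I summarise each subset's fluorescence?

Day-to-day cytometer drift is the obvious worry, but a single session disposes of that.

What bothers me more is letting a leftover protein speak for a whole population whose members may be in different states. If some states hold it poorly, a single summary blends signal received with label kept.

Marginal zone cells are such a mixture. They include the brightest B cells, yet about half are dimmer than typical follicular cells. An overall median could land near the valley and understate their signalling, and calling the dim half unsignalled would be worse.

Those dim cells retain high Hes1, and appear the more primed to differentiate. In LPS cultures, too, dimness rises with CD138 at equal division number. The reason isn't settled, but I can't read Venus as history diluted only by division.

So I'll inspect each histogram first. Where there are two peaks, I'll gate at the valley and tabulate the percentage dim and the bright peak's median separately. Before describing either fraction's signalling, I'll sort both and measure Hes1 and Dtx1, remembering that other pathways also regulate them.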